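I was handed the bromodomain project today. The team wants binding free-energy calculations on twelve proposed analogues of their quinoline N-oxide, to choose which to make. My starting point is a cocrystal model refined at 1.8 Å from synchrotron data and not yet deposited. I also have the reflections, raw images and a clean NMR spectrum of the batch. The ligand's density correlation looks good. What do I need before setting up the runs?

Most people would parameterize the ligand as drawn and start simulating. But all twelve predictions would inherit an oxygen position that may have come only from the drawing. The spectrum tells me what entered the drop. In the crystal, that oxygen can migrate to carbon, most likely making the 2-quinolone. It would shift about 2.6 Å and leave the nitrogen a hydrogen-bond donor, yet the correlation could stay good. The precedent is thin, so I should look without presuming.

My priority is finding the oxygen. I'll strip out the ligand and pocket waters and run a simulated-annealing omit map. I'll orient the fused ring by its shape and substituents, make sure it isn't flipped, and see which atom the oxygen density joins. Then I'll read the difference map from the N-oxide refinement. A hole on oxygen alone would suggest loss, but I mustn't stop there. A positive peak 1.2–1.4 Å from the neighboring carbon as well would point to migration.

In that case I'll make two restraint sets, with N–O near 1.30 Å and lactam C=O near 1.24 Å, and run matching refinements. R-free won't separate them. I'll use local residuals, the oxygen's B-factor relative to its ring, and hydrogen-bond partners. I'll allow a mixture only with density at both positions.

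The beam is the suspected cause, so I'll compare early and late images if each set is complete enough. Growth with dose would implicate it. No change could also mean fast or prior conversion. Chromatography of an unexposed drop might help, though intact mass can't tell isomers apart.

We should deposit the observed species with its own chemical definition and report what was added. If it is the quinolone, I can't use its oxygen contacts to explain our lead's potency or justify analogues. If oxygen is on nitrogen, I proceed. If I can't tell, I keep the N-oxide and flag that uncertainty in both the entry and my predictions.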